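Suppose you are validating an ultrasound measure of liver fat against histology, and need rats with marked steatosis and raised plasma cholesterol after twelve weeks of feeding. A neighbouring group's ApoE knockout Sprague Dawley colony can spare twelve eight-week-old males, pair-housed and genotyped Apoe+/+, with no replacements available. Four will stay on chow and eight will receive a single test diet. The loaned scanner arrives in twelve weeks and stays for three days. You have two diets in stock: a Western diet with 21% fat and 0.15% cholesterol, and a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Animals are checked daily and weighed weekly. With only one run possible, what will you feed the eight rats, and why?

These rats come from a knockout colony, but they are Apoe+/+, so they should clear lipoprotein remnants like ordinary Sprague Dawleys. The diet must therefore overcome a normal rat's considerable resistance to cholesterol loading.

Consider what happens to the Western diet once eaten. Its fat can be burned, stored in adipose tissue or exported again from the liver. Its modest cholesterol load can be converted into bile acids and excreted, which rats do efficiently. After twelve weeks I would expect mild, variable steatosis and a small plasma cholesterol rise, leaving a real risk of having little to scan.

The Paigen diet supplies about eight times as much cholesterol. Cholic acid improves its absorption and suppresses its conversion into bile acids, narrowing the main exit. Cholesteryl esters and triglyceride should then accumulate in the liver, while more cholesterol circulates in plasma.

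Could that load make the animals too ill to reach the scanner? In knockouts, with remnant clearance crippled, extreme hypercholesterolaemia and early losses would be a serious concern, although laboratories have had mixed results on whether this diet kills knockouts early. These animals retain that pathway, and they have been genotyped, so their colony of origin is no reason to choose the weaker diet. Cholate can still injure the liver and reduce appetite, but at 0.5% I expect normal adults to tolerate twelve weeks, and daily checks with weekly weights should reveal trouble.

Could the resulting liver mislead the ultrasound? Inflammation and some fibrosis may contribute to the signal, and the stored lipid will be unusually rich in cholesterol. That limits generalisation to human disease, but fat droplets should dominate, and your histology will show the accompanying injury. Pair housing obscures individual intake, which hardly matters when each scan is compared with that rat's own liver.

I would feed all eight the Paigen diet for the full twelve weeks. I am fairly confident that they will reach the scanner with marked steatosis and raised cholesterol. My one precaution is to agree a weight loss threshold for veterinary review before feeding starts.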